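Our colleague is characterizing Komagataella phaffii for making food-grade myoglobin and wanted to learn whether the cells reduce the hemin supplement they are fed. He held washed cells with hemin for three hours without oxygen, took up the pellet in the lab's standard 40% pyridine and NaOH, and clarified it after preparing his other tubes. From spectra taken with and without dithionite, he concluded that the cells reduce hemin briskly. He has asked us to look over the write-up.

The conclusion needs a new extraction. His reagent suits total heme, but on whole yeast it causes the ferrous peak to increase during handling. Lysis is the likely, unproven explanation, and no known factor can be subtracted.

The essential revision is to limit what the cells encounter to **10% pyridine in 0.2 M NaOH, using 600 µL for 1–2 minutes**. The alkali can stay, because signals are fairly steady at 10–20% pyridine despite it. He should centrifuge straight away, then supplement 500 µL of supernatant with 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH to reach 20%.

All handling should remain anaerobic, without ferricyanide. Repeated scans of the sealed extract should match before he adds dithionite. He should calculate 100 × A557 before / A557 after from corrected spectra and replace his endpoint with a slope across several hours.

These conditions have not been widely tested. Running 10%, 20% and 40% alongside one another will show him the lowest strength that combines stability with adequate heme recovery.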